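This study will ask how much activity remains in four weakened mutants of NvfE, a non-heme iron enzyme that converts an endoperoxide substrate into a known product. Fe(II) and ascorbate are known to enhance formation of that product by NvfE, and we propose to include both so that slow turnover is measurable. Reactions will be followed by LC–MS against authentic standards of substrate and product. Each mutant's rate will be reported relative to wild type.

Added iron is a concern when an enzyme forms an endoperoxide and the assay is meant to establish what it makes. NvfI, given 100 µM Fe(II), yields an isomer with the same mass as its natural product, and other endoperoxide-forming enzymes might be affected too. NvfE, however, consumes its endoperoxide. Its product is already identified, and the supplement is known to improve this particular reaction. Withholding it would only make the weak mutants harder to measure.

The measurements and analysis will proceed as follows.

1. Wild type and all four mutants will receive the same concentrations of freshly prepared Fe(II), ascorbate and substrate, at the same pH and temperature. Each protein will be assayed in triplicate.

2. Every run will include a blank containing the complete mixture without enzyme. A benefit to the enzyme does not guarantee that the substrate survives in the mixture, and the blank will show any background loss or product formation.

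3. Samples will be quenched at several early times and analysed promptly, with identical handling for the blanks.

4. The product will be identified by both mass and retention time against its standard, then quantified from a calibration curve. Substrate disappearance will not be used as the measure of activity, since it could include decomposition.

5. Product concentration will be fitted against time over the linear range. We will subtract the slope of the blank and divide by enzyme concentration.

6. Each corrected rate will be divided by the wild-type rate and reported with its uncertainty as relative activity under supplemented conditions. A mutant indistinguishable from the blank will be reported as below the detection limit.

All five proteins will therefore be assayed with Fe(II) and ascorbate, as proposed.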